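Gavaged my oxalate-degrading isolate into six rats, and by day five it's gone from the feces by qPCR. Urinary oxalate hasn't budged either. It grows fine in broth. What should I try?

Most likely the isolate has too little oxalate to compete with the resident flora. Standard chow supplies little, and its calcium binds much of that. I'd first try 1 to 1.5% sodium oxalate in a diet with calcium at about 0.5% or somewhat lower, starting a week before dosing and continuing throughout. This also raises urinary oxalate enough for a fall to be measurable. Watch weight and water intake, since oxalate loading can injure the kidneys.

If you already feed oxalate, or that isn't enough, consider these in order:

1. The resident flora may be excluding it. Give about 10^9 CFU daily for five days, and if necessary precede that with a short antibiotic course and a 48-hour washout.

2. The cells may be dying during delivery. Use fresh late-log culture grown with oxalate, suspend it in bicarbonate buffer, and keep it reduced if it is an anaerobe. Plate the syringe leftovers to check the live dose.

3. It may not degrade oxalate in the gut. Lactobacilli and other generalists can behave differently when other substrates are available, so measure oxalate loss in anaerobic cecal slurry with and without your isolate. If it adds nothing, change strains.

To separate these quickly, run oxalate-fed rats with and without antibiotic pretreatment, each with vehicle controls. Sample feces at 6, 24 and 48 hours after the last dose, then twice weekly, using culture alongside qPCR because dead cells also amplify. No live cells early suggests a delivery problem, persistence only after antibiotics indicates competition, and good counts without a urinary change suggest poor activity. Spike some feces to establish your qPCR detection limit, too.

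Collect 24-hour urine into acid at baseline and during dosing, since by day five you may have missed a transient effect.

If it never persists, daily dosing with food is still a valid test of efficacy. Oxalobacter formigenes makes a useful positive control, and a rat-derived degrader is your best fallback for lasting colonization.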